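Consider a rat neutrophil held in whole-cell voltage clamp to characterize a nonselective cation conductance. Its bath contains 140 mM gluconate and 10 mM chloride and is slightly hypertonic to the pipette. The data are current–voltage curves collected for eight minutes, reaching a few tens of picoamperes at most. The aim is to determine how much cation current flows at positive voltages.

The amplifier cannot distinguish cations leaving from anions entering. After leak correction,

measured current = cation current + proton current + anion current.

At strongly positive voltage, the last term is approximately proportional to

A × ([Cl⁻]out + r[gluconate]out),

where A is anion channel activity and r is gluconate's permeability relative to chloride.

Hypertonicity is meant to make A zero, but dialysis activates these channels without swelling. Substitution assumes that r is zero, but it is about 0.16. Relative to 150 mM chloride, this bath leaves (10 + 0.16 × 140)/150, or roughly a fifth, of the anion current. That could rival the signal.

It follows that A must be reduced directly. Either avoid dialysis with amphotericin perforated patch, or keep 100 µM NPPB in the bath after verifying that it spares the cation conductance. Maintain pipette ionic strength near 150 mM, because lower values raise A. Remove the proton term with 100 µM free Zn²⁺.

This estimate is rough, and rat cells may differ from mouse and human cells. Test it by restoring external chloride at constant free divalents, correcting junction potentials. Outward current rises if A remains appreciable.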